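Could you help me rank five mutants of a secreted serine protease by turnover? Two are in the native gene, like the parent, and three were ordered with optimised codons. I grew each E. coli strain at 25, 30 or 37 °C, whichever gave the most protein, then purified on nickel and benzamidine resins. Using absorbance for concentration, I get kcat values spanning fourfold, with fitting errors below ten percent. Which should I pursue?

Each of your values is a maximum rate divided by all the protein that absorbs light, however well that protein works. For enzymes that struggle to fold, codons and growth temperature can alter preparation quality, and sticking to benzamidine does not demonstrate full activity. A single amino acid sequence could therefore cover your whole fourfold range. Small fitting errors cannot exclude that.

I would postpone choosing and do this:

1. Rebuild the three synthetic mutants in the native gene, altering only the mutated codons.
2. Prepare the parent at 30 and 37 °C, and adopt the temperature giving more activity per milligram.
3. Produce all six proteins there, with identical host, induction and purification. Grow larger volumes of weak producers.
4. Repeat from separate cultures, divide Vmax by titrated active sites if you can, and rank against the variation between preparations.
5. Remake the leader beside the parent at the other temperature to see whether its advantage holds.

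This effect has not been established across many enzymes, but step 2 will show how temperature affects yours. Meanwhile, label your constants as apparent and confounded with expression conditions.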